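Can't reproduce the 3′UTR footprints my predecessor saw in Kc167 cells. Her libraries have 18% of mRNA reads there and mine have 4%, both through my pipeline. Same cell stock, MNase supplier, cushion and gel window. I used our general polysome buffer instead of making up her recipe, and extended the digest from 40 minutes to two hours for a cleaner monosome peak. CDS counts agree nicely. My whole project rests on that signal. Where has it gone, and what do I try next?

My best bet is that your longer digest and buffer together removed the signal. MNase 3′UTR footprints are lost to digestion more readily than CDS footprints, so tripling the digest can deplete them while CDS counts still agree. They also tolerate high salt, which may preserve them by slowing MNase, so your polysome buffer could have added to the loss if it has less salt than hers. The salt effect is not consistent across labs, so check it in your cells. Compare the recipes line by line, including salt, magnesium, calcium, detergent, heparin, EGTA and translation inhibitors.

Split one cell harvest between her exact buffer and yours, and digest each for 40 minutes and two hours, ideally in duplicate. Match RNA concentration, MNase units per microgram and temperature, stop with EGTA, and keep the cushion identical. A few million mRNA reads per library will tell you which change matters. Use her conditions if they restore the signal, even if the monosome peak is less tidy.

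While that runs, compare the existing libraries by read length and position. Expect her 3′UTR fragments to be shorter than CDS footprints, declining gradually and continuing past downstream stops. Sharp, isolated peaks suggest RNA-binding proteins, while density ending at the next in-frame stop suggests readthrough, which is common in flies. Check whether a few transcripts or embedded noncoding RNAs account for her excess. MNase gives poor phasing, so don't rely on frame.

If her conditions don't restore it, titrate the MNase downward, since activity varies between lots, and try 350 mM KCl with 5 mM each of magnesium and calcium. Match her cell density and harvesting procedure too. Any frozen lysate of hers would help separate culture from processing.

Before building the project on this signal, check that the fragments travel with 80S ribosomes on a gradient and shift when you dissociate the ribosomes with EDTA after digestion. A cushion also pellets other large complexes, and even ribosome-associated fragments may come from post-termination ribosomes or RNA stuck to the ribosome surface, so her 18% could be reproducible without representing translation.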